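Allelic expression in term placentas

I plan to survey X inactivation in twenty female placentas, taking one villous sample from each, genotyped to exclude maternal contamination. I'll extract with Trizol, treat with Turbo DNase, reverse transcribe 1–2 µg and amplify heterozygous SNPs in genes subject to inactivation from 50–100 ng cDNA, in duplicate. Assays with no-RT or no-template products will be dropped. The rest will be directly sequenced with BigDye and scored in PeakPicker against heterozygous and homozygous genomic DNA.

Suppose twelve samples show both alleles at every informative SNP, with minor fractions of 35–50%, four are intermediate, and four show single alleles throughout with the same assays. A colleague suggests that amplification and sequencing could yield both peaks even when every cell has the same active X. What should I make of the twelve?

If every cell had the same active X, a second peak would need to come from contaminating template or from the assay itself. Residual genomic DNA carries both alleles, but producing a 35–50% minor fraction would require it to supply roughly 70–100% of the amplified template. That is incompatible with clean no-RT controls after DNase treatment, and genotyping has excluded maternal tissue.

Amplification bias and uneven dye incorporation can distort peak ratios, but genomic calibration largely corrects these effects, and sequencing noise is far below 35%. Moreover, the four monoallelic samples show that the same assays return a single allele when only one is expressed.

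Escape from inactivation could give real expression of both alleles within a cell. However, it would have to be nearly complete at every informative gene in twelve placentas and absent in four, which is unlikely for genes normally silenced.

The twelve are therefore best read as mixtures of cells with an active maternal X and cells with an active paternal X, in roughly balanced proportions. The colleague's artefact does not explain them. Because placental villi grow in clonal patches, each ratio describes the piece sampled, and the four monoallelic samples need not represent wholly skewed placentas.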